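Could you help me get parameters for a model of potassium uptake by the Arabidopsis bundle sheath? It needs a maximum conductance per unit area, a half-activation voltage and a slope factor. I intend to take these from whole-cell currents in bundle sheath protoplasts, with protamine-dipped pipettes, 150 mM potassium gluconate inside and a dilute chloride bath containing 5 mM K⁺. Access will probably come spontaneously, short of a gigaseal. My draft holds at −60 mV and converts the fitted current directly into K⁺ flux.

Arabidopsis leaf protoplasts that open without a gigaseal often develop a mounting inward current at negative holds and are lost, whereas at a 0 mV command the current usually subsides. This is informal experience with no known cause, but your parameters need cells that last through a full series, so change the hold first.

1. Command 0 mV before the pipette meets the cell. After break-in, test access with small steps and wait about ten minutes.
2. Monitor background conductance with a short ramp after a strongly positive step, since even poor seals look quiet near zero. Seal leak and channels that remain open both contribute, and together they can approach half the maximum conductance in a usable cell. Exclude cells whose background keeps climbing or obscures gating. If that means most cells, improve the seals or preparation.
3. Step for one second to voltages from +120 to −160 mV, 20 mV apart. End each step with a 30 ms ramp from +70 to −70 mV, then spend 20–30 seconds at 0 mV.
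4. Omit ordinary leak subtraction. Roughly two-thirds or more of the gated conductance is on at this hold, and you would be subtracting current that belongs in your model.
5. Correct every voltage for the junction potential, about −20 mV with your solutions.
6. Verify that the ramps are linear, divide each current–voltage slope by membrane area, and fit G(V) = Gb + Gmax/[1 + exp((V − Vhalf)/k)]. Here V is the corrected step voltage, Gb the background, Gmax the maximum gated conductance, Vhalf the midpoint and k the slope factor.

Your flux conversion also needs changing. K⁺ carries only part of the gated current, which in your bath should reverse about 50 mV positive of the K⁺ equilibrium potential. Leave Gb out, and enter the gated component in the model as a mixed-ion conductance with its own reversal potential.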